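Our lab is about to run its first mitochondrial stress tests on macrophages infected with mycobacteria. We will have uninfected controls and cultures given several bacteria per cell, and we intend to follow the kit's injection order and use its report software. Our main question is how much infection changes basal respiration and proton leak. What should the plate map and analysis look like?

Reserve half the wells of every condition for a run without FCCP. The software assumes that whatever oxygen consumption remains after rotenone/antimycin A was present all along. Heavily infected macrophages can break that assumption, because FCCP and then the inhibitors may drive the remainder upward, even past the starting rate. Infection then looks more suppressive than it is, and both of your endpoints can become negative.

On one plate, assign six or more wells per condition to oligomycin, FCCP and rotenone/antimycin A. Assign as many to oligomycin, vehicle and rotenone/antimycin A, injected simultaneously.

After normalizing, find each vehicle well's lowest reading following the last injection, and average these within each condition. This is that condition's non-mitochondrial rate. Take it away from the final baseline measurement to get basal respiration, and from the lowest oligomycin measurement to get leak, which should fall between zero and basal.

The effect has had little independent confirmation, so overlay your raw traces. The halves should track together until the second injection. If they also end together, the kit's calculation is acceptable.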